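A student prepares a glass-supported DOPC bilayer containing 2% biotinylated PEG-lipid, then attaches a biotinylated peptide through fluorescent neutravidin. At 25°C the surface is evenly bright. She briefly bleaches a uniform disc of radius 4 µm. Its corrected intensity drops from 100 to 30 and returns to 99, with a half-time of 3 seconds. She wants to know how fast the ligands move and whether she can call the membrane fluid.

Bleaching is irreversible, so the signal returns only as bright molecules replace dark ones. The share of lost signal regained is therefore the mobile fraction:

R = (final − postbleach)/(prebleach − postbleach) = 69/70 ≈ 0.99.

Exchange across a disc of radius w has a characteristic time τ = w²/(4D). Solving the diffusion equation puts half recovery at t ≈ 0.896τ, which gives:

D = 0.224w²/t = 0.224 × 16/3 ≈ 1.2 µm²/s.

Exchange requires only a connected fluid path, so recovery can be complete around small obstacles. That matters a few degrees above a bilayer's melting range, where binding neutravidin can apparently induce gel domains too small to resolve optically. Assigning phase there requires atomic force microscopy before and after coupling, along with a comparison of D against a fully fluid reference.

This bilayer, however, is DOPC, which melts near −17°C. At roughly forty degrees above that transition, protein-induced gel is not a realistic concern, and the usual reading holds. She can report a fluid bilayer with essentially all ligands mobile, diffusing at about 1.2 µm²/s.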